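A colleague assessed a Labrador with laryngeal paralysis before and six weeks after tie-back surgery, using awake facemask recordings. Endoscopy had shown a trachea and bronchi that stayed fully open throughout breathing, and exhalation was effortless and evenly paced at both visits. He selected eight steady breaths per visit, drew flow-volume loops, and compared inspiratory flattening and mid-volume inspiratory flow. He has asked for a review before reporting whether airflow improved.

The analysis suits this dog. Measurement against time becomes necessary when fast early exhalation gives way to a lengthy, low-flow tail, as severe bronchial collapse can cause, because a loop hides phases that move little air. Here the bronchi stayed open and exhalation was even, so that concern does not apply. Laryngeal paralysis chiefly limits inspiration, across much of the inhaled volume, and a loop displays this well. He should report the inspiratory comparison as planned, with representative loops and the breathing rate and tidal volume at each visit.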